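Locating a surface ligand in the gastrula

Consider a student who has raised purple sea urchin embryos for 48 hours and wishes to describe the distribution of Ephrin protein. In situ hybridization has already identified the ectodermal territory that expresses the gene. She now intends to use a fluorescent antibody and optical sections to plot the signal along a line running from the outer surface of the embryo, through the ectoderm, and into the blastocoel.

Most workers would reach for formaldehyde in seawater or PBS, or for cold methanol. Each gives persuasive ectodermal staining while losing the cytonemes, slender basal extensions on which most Ephrin signal resides. The plot consequently ends up to 15 µm too soon. Instead, remove the seawater and fix live embryos for 20 minutes with formaldehyde in cytoskeleton-stabilizing PEM buffer (PIPES, EGTA and magnesium). Support for this choice is qualitative, so first stain surplus embryos with phalloidin and look for long projections entering the blastocoel. Normal overall shape does not demonstrate their survival.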